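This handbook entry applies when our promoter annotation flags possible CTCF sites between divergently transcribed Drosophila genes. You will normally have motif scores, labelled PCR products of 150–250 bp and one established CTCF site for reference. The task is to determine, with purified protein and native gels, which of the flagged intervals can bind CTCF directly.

1. Purify full-length GST-CTCF from E. coli. Bacteria yield enough active protein, and the tempting alternative, the eleven fingers alone, can miss genuine sites. How often is uncertain, although testing both at equal molarity will show whether your probes are affected.

2. Verify that the fusion, calculated at roughly 120 kDa, is intact. If it is degraded, induce at a lower temperature, because shortening the construct brings back the risk of missed sites.

3. Incubate each probe with an initial 0.2 µg of protein in zinc-containing binding buffer for 15 minutes at room temperature. Include 200 ng/µl poly(dI-dC) to absorb nonspecific binding.

4. Use a 3.5% native polyacrylamide gel at 4°C, because the complexes are large. Run the reference site to establish activity, and GST alone and unrelated DNA to expose spurious shifts.

5. Titrate the full-length protein before rejecting an interval, and require that the reference shifts while the candidate never does. Log fingers-only negatives as unresolved, since the whole protein may still bind.

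6. Assess cellular occupancy separately, because a bindable site may be empty in chromatin.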